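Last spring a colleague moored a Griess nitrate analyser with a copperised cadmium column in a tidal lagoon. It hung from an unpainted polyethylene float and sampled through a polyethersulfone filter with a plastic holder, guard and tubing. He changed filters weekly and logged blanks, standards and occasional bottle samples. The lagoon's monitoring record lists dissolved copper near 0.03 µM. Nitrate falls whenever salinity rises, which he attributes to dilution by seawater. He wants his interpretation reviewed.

His approach is sound. Low readings at high salinity deserve suspicion when a Griess analyser samples past copper mesh, alloy fittings or copper paint. Estuarine thiols and chloride can apparently stabilise the leached metal as Cu(I), which is thought to destroy the diazonium intermediate.

Here the water touches only polymers on its way in, so that source is absent. The lagoon's own copper is well within the ordinary range, below about 0.15 µM, where interference is unlikely. The column's coating should remain metallic because cadmium corrodes preferentially. There is no reason to redesign the intake or run special interference tests.

He should finish the analysis in the normal way.

1. Subtract the blank from the sample and standard absorbances. Divide the corrected sample value by the corrected standard value and multiply by the standard's concentration, staying within the linear range.
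2. Confirm column efficiency from equal-concentration nitrate and nitrite standards, and apply the instrument's usual salinity correction if it requires one.
3. Report the result as nitrate plus nitrite, unless nitrite was measured separately and can be subtracted.
4. Flag readings affected by bubbles, restricted flow or servicing, and compare the remainder with bottles taken at the same times.
5. Plot concentration against salinity over periods short enough for the river supply to be steady. Draw the mixing line C = Cr + (Cs − Cr) × (S − Sr)/(Ss − Sr), where C is concentration, S is salinity, and r and s denote river and sea water.

Points that follow the line within measurement uncertainty support his explanation of simple dilution. Persistent curvature would suggest uptake, an additional source or changing river concentrations, and he can investigate it as a feature of the lagoon. Provided the routine quality checks pass, he can report the tidal decline as real and keep the same equipment in service.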